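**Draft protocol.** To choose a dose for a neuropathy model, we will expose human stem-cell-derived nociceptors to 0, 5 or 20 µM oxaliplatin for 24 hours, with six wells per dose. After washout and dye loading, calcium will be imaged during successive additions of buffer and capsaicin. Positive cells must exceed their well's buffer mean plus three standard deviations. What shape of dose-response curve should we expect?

**Comments.** The benchmark is a procedure whose own effect may grow with treatment. A comparator like that cancels most where there is most to find. Cell biologists meet this when a control fluorescent protein kills cells with faulty protein quality control, so that normalising to it disguises the most vulnerable line as an ordinary one.

Here, adding buffer is a mechanical stimulus, and neurons given 20 µM can respond to it. Those signals raise the cutoff and exclude true capsaicin responders. The curve may therefore rise at 5 µM and then flatten or dip, whether or not sensitisation is really lost at the top dose. Amend the scoring so that buffer responses cannot raise the cutoff indefinitely.

1. Pool the zero-dose buffer responses, and fix a ceiling above their noise but below clear capsaicin responses.
2. Retain each well's mean plus three standard deviations, capped at that ceiling.
3. Plot capsaicin responders for all cells and again for buffer-negative cells, since mechanical responses can inflate the first count.
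4. Plot a separate curve of the percentage exceeding the ceiling with buffer alone.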